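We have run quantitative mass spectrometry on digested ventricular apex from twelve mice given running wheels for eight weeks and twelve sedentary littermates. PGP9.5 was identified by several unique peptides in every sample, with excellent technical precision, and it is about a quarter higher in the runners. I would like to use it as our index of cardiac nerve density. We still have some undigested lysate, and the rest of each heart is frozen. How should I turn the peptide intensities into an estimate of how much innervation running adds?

Those intensities cannot give you that estimate. Unique peptides identify the protein, but digestion erases which cells made it, just as preparing a blot does. PGP9.5 is the deubiquitinase UCHL1, and cardiomyocytes contribute something like three quarters of it in healthy mouse myocardium.

Your ratio follows R = fN + (1 − f)M, with f the starting neuronal share, N the neuronal fold change and M the fold change in other cells. Taking f as 0.25, a ratio of 1.25 could mean that nerve protein doubled, or that the other cells made a third more while nerves stayed the same. Better precision cannot separate these explanations.

The frozen hearts can, so I would proceed as follows.

1. Keep them out of the homogenizer. Cut and post-fix cryosections from one piece to see whether fibers are preserved.
2. Label PGP9.5 together with cardiac troponin T and a second nerve marker, either tyrosine hydroxylase for sympathetic fibers or vesicular acetylcholine transporter for cholinergic ones.
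3. Image equivalent regions, depths and orientations, setting thresholds against the myocyte signal in both runners and controls.
4. Include only fiber-shaped structures lying outside myocytes. This matters most, because overall brightness mixes the sources again.
5. Compute fiber area over myocardial area, take each heart's average, and divide by the sedentary mean.
6. Measure myocyte size, as running can enlarge the cells and dilute fiber density.
7. Inspect the masks for stray myocytes and see whether the second marker agrees.

If the tissue sections poorly, blot your lysate for tyrosine hydroxylase against total protein. That gives sympathetic marker abundance, which also depends on expression per fiber. Present the proteomic finding as total myocardial UCHL1.

Evidence for the myocyte share is limited and does not cover exercise. You would need denervated or cell-specific knockout hearts to validate any bulk nerve marker.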